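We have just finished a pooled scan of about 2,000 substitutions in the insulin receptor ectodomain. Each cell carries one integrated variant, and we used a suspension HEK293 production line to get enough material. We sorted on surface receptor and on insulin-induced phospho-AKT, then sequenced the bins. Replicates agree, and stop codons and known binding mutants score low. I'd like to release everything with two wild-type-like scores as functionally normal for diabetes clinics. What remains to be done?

Label those variants provisional for now. Sorting and sequencing still measure what your host does with each receptor, and production cells can conceal defects on both scores, possibly by folding marginal proteins better. Stops and binding mutants would fail regardless. There is too little evidence to predict how many calls are affected, so rescreen the apparent normals as a sublibrary in liver-derived cells and myoblasts. Keep the stimulation and readouts matched, add benign, pathogenic and mild folding controls, and set thresholds per host. Release as normal only variants that pass in both, provided the folding controls fail there.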